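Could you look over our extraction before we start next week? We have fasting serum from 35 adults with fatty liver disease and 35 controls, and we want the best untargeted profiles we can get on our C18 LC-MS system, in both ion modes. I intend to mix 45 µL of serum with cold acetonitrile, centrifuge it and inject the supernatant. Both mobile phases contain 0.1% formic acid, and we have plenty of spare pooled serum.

Make one change: acidify the serum itself to 1% formic acid first. Mix 5 µL of 10% aqueous acid into each 45 µL, keep briefly and uniformly on ice, then precipitate with 200 µL of cold acetonitrile. Expect larger peaks in both modes and better precision mainly in positive mode, possibly because acid frees metabolites otherwise discarded with the protein. Lower doses underperform, and acid in your mobile phases or finished extracts comes too late. Evidence is limited, so confirm intensity, precision and key analytes using five pooled replicates per preparation before starting.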